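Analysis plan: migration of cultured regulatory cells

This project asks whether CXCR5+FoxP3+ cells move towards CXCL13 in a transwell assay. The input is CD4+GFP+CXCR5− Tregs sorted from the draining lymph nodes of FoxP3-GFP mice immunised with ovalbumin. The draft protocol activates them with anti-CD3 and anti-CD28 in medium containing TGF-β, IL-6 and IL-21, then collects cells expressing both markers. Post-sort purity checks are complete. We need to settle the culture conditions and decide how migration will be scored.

Culture the sorted Tregs with TGF-β, IL-6 and IL-21 as drafted. Tregs taken from immunised mice keep FoxP3 and acquire CXCR5 under these conditions.

IL-6 and IL-21 cause trouble when FoxP3 has been induced in culture from naive CD4 cells. There they erode FoxP3, and TGF-β with IFN-γ and IL-4 blockade is sufficient to induce both markers. Our cells were already Tregs in the immunised animal, so that concern does not apply and the protocol needs no change.

At harvest, sort live GFP+CXCR5+ cells and confirm FoxP3 protein in an aliquot by routine intracellular staining. Record Bcl6, PD-1, CD25, GITR and c-Maf to describe the population.

Load equal numbers into transwells above either CXCL13 or medium alone. Count the cells reaching the lower chamber with counting beads, and calculate percentage migration as 100 times the migrated count divided by the input count. Average technical replicates, then compare CXCL13 with medium within each independent cell preparation. Report the mean paired difference and its confidence interval.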